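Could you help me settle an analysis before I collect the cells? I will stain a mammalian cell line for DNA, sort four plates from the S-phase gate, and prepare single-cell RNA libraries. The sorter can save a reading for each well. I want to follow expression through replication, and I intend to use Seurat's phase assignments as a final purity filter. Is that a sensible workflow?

Save those readings and let them decide purity. Seurat calls most DNA-verified S-phase CBMS1 mouse embryonic stem cells G1 when they are scored alone, and its occasional S and G2/M calls mark early and late S. Human hTERT-RPE1 has fewer false G1 calls, but late S still reads as G2/M. Your filter would remove replicating cells in both.

Your line could differ, so score one plate and examine its clearly mid-S wells. If G1 calls are frequent there, you are affected, and I would first try assigning phase from recorded DNA.

For progression, one workable plan is to sequence DNA and RNA from the same cells, with about four million DNA reads each. Call replication by copy number against G1 controls in 40–80 kb bins, omitting X and abnormal chromosomes. Using cells that are 10–90% replicated, fit log expression against percentage replication with a generalized additive model. Select markers at a false discovery rate of 0.01–0.05 and validate them in independent data from your cell type.

Collect all four plates, and drop the extra filter.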